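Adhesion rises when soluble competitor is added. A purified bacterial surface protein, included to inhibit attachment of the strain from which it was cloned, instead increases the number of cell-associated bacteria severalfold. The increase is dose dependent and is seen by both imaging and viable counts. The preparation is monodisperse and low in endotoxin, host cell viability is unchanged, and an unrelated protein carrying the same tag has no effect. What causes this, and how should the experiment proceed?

The likeliest cause is bridging: the protein binds the host cell and also reassociates with the bacterial surface, tethering more bacteria than it blocks. Alternatively, it may clump the bacteria, which even a monodisperse protein can do, or stimulate the host cells to expose more receptors.

1. Incubate bacteria with protein alone. Check for clumps by microscopy and for surface binding by anti-tag flow cytometry, with antibody-only controls. Coated bacteria that remain single favour bridging.

2. If it binds bacteria, express the host-binding domain alone. For a lipoprotein, try removing the N-terminal region, beyond just the signal peptide. Confirm that the fragment binds host cells but not bacteria.

3. Compare fragment, full-length and unrelated protein across doses, reaching saturation with the fragment. Enhancement by full-length protein and inhibition by the fragment support bridging and a role in attachment. Bridging may fall once both surfaces saturate, but more full-length protein can also worsen it.

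4. If the cause remains unclear, pretreat each partner separately for 30 to 60 minutes, wash, and compare with coincubation and buffer controls. Coating either can bridge. If host pretreatment enhances adhesion, repeat it at 4 °C or on lightly fixed cells. Bridging should persist, whereas an active host response should largely disappear.

Related adhesins may share the blocked sites, so confirm with blocking Fab fragments or a deletion mutant with complementation. Protein-coated beads are a useful fallback if the strain is genetically intractable.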